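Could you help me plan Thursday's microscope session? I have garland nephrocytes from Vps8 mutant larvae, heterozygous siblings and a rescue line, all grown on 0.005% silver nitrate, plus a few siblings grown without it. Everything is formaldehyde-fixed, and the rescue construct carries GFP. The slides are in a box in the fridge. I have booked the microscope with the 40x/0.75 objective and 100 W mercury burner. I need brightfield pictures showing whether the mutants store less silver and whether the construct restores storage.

Most people would keep the slides away from UV, knowing that silver is light-sensitive, and go straight to brightfield. That can leave the inclusions a weak yellow, making even healthy siblings look defective. A short UV exposure browns them permanently, so apply it on purpose and give all your groups the same amount.

1. Switch on the burner early so that its output settles. Use the 40x throughout, and leave the attenuation and fluorescence field diaphragm untouched once set.
2. Take a spare silver-fed sibling and photograph one cluster. Illuminate it through the DAPI cube, photographing again when the total reaches 5, 10, 20 and 40 seconds. Pick the first time after which it gets no darker. Ten seconds has worked with optics like yours, although it is not known to be the best choice.
3. Set the camera on that browned sample and keep those settings all day.
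4. On the experimental slides, find the cells by transmitted light. Hunting in the DAPI channel would develop some more than others.
5. Record GFP now, since UV may bleach it. Use the same exposure for all genotypes.
6. Move to the DAPI cube, open the shutter for your chosen time, and close it. Do this for blank-looking mutant clusters too, and keep neighbouring clusters from getting a second dose. Otherwise you could create the very difference you are testing for.
7. Return to brightfield, photograph several depths and combine them by focus stacking.
8. Put the siblings grown without silver through the same steps. They should have no brown granules, while the silver-fed siblings should have clear ones.

If the mutants stay nearly empty and the rescue line regains granules, you can report restored storage. Avoid quoting a fold change, as nobody should assume that darkness scales with silver content. To learn whether the mutants fail at uptake or at delivery to lysosomes, follow up with a brief fluorescent dextran pulse on live cells.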